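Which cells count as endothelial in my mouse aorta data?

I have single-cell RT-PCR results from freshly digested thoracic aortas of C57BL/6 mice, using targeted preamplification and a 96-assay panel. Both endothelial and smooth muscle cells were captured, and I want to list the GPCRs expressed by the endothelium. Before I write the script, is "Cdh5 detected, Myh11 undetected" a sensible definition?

That definition could discard your whole endothelium, because these cells can all show trace Myh11 after preamplification. Evidence for this is thin, so plot Myh11 Ct in your candidates against your smooth muscle cells. If candidates are consistently much weaker, put the cutoff midway between the group medians, provided a clear gap lies there. Keep Cdh5-positive cells with later or undetected Myh11, and flag any overlap. Then confirm that they generally express Gpr116 and Eltd1, with Lgr6 and Mrgprf low or absent. Strong expression of both pairs suggests a doublet.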